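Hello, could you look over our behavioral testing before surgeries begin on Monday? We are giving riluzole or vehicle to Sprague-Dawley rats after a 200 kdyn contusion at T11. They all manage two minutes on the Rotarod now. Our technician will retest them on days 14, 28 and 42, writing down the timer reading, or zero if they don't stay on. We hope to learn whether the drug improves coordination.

Have your technician, blinded to treatment, mark whether each rat tries before writing any time. Trained rats often decline after injury, and their zeros would blur any riluzole effect.

Agree before Monday that trying means gripping with the spared forepaws and straining to remain aboard. That definition is unvalidated, so film trials for independent checking. Keep zeros for rats that try and fail. Give non-triers a health check, rest and two retries, then record refusal without a time. Analyze attempts, list refusals per group and day, and say whether counting them as zeros alters your conclusion.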